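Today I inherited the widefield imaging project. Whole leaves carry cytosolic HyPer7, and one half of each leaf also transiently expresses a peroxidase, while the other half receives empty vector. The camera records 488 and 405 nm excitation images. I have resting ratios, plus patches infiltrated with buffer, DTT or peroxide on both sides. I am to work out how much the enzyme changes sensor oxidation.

Ordinarily I would scale each half between its own DTT and peroxide readings, but that assumes DTT reduces the sensor on both sides. In peroxidase-overexpressing tissue it can oxidise HyPer7 instead. An inflated floor would make that half look more reduced, which is exactly the result I expect and might never question. Pairing within a leaf cannot cancel a one-sided error.

So I will compare 10 mM DTT with buffer on each side at three minutes, rejecting any reading that is not lower, however steady. The reversal rests on narrow evidence, so I need this check in my own material.

My alternative floor is cytosolic ascorbate peroxidase with no DTT, provided it reproducibly lowers the ratio against tissue lacking it. With valid endpoints I can calculate 100 × (R − Rmin)/(Rmax − Rmin).

Added peroxidase may also suppress the peroxide response, so Rmax should come from tissue without it. If I cannot validate a floor and the two sides' maxima differ, I will simply report ratios relative to the wild-type, empty-vector buffer patches.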